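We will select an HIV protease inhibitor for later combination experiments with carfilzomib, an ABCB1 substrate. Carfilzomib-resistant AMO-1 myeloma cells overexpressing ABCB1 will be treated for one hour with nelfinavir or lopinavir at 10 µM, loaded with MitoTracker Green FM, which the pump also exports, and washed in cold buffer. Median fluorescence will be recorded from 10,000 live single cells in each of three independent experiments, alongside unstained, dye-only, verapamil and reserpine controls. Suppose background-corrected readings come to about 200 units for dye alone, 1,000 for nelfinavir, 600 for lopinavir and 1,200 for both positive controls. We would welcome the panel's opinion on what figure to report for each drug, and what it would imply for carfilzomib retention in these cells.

Suppose we chose nelfinavir and it disappointed with carfilzomib. What would our controls have missed? It might brighten cells by altering mitochondria, which verapamil and reserpine cannot reveal. But MitoTracker Green is relatively insensitive to membrane potential, and one hour is too short for much new mitochondrial mass. Reversing our ranking would need a roughly 1.7-fold artefact, which is unlikely.

We might instead have overread the scale. Accumulation is not linear in pump activity. If we take a simple pump-and-leak model with 1,200 as full blockade, readings of 1,000 and 600 correspond to roughly 96% and 80% inhibition. The order holds, but the gap depends on what we calculate.

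Finally, ABCB1 inhibition can vary with substrate, and carfilzomib binds the proteasome irreversibly, so its retention will not track dye proportionally. That probably changes the size of the benefit without changing its direction.

We should report fivefold dye accumulation for nelfinavir and threefold for lopinavir, or 80% and 40% of the positive-control increase after subtracting dye alone. We should not label these as percentages of pump inhibition. Both drugs should increase carfilzomib retention, and nelfinavir is our choice at 10 µM, but the amount needs measuring with carfilzomib itself.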